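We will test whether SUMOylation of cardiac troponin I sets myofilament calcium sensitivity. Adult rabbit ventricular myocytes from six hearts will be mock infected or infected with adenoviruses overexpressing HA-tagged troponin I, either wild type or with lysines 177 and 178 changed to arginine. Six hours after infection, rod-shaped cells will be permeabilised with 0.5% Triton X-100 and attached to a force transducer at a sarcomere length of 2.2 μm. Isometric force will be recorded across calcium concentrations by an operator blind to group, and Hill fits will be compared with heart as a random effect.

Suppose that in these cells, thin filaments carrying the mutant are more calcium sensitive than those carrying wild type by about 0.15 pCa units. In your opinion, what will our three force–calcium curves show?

I expect the three curves to lie almost on top of one another, with no detectable difference in pCa50, even though the mutation has a real effect.

The deciding question is how much tagged troponin I reaches the thin filaments by the time of measurement. Adenovirally expressed troponin I can incorporate well in adult myocytes, but it does so by replacing the endogenous protein, which turns over with a half-life of roughly three days. At six hours, the virus has only recently begun to produce protein. Even if expression began immediately, that turnover rate would replace only about 5% of the total, and the real figure is probably lower. Triton then washes out the unincorporated protein.

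Assuming the shift scales roughly with replacement, 5% of 0.15 is less than 0.01 pCa units, well below ordinary variation between cells and hearts. Blinding and the mixed model are sound, but they cannot recover so small a signal. A null result would say nothing about these lysines.

Culture the cells for at least two to three days, with time-matched mock and wild-type groups. Measure replacement by blotting permeabilised cells for troponin I, comparing the slower tagged band with the endogenous one, and confirm sarcomeric HA staining. At about 50% replacement, expect the mutant curve to move towards lower calcium by roughly 0.07–0.08 pCa units. Exchanging recombinant troponin into permeabilised cells is faster, but would bypass the cellular SUMOylation you want to test.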